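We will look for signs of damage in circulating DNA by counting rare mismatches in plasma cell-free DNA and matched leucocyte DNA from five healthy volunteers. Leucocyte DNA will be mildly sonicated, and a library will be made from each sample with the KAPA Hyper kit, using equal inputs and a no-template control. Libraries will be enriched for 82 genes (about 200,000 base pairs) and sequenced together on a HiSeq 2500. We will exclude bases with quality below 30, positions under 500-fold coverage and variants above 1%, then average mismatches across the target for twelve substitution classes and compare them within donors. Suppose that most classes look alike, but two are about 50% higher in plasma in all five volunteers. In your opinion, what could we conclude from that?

I would first ask whether preparation and sequencing vary enough to produce that gap. Your target at 500-fold coverage gives up to 100 million base observations, and more at greater depth, so counting noise should be far below 50%. Individual libraries can vary, but random variation would have to raise the same two classes in plasma five times while sparing the rest. With equal inputs and shared sequencing, that is unlikely, provided you prepare the pairs together.

Sonication does more than cut DNA, since it can also oxidize guanine and add G>T and C>A errors. However, only your leucocyte DNA receives it, and mildly, so it would tend to hide a plasma excess. Hot hybridization and PCR add errors too, but both materials undergo them.

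End repair deserves more attention because it fills in the ragged ends of plasma fragments, copying any lesions in the overhangs. Short fragments also have more ends per base. This could contribute appreciably to the size of the excess, although much of that contribution would reflect lesions already in the extracted DNA. Plotting mismatches against distance from the fragment end would show how much is involved.

I would conclude that plasma DNA has a reproducible, class-specific excess of mismatches in this workflow, consistent with modest additional damage. A complementary pair would suggest one process, with C>T and G>A pointing to deamination, or G>T and C>A to oxidation. The 50% describes mismatch rates, so it does not directly measure lesion numbers or establish whether they arose before or after the blood draw.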